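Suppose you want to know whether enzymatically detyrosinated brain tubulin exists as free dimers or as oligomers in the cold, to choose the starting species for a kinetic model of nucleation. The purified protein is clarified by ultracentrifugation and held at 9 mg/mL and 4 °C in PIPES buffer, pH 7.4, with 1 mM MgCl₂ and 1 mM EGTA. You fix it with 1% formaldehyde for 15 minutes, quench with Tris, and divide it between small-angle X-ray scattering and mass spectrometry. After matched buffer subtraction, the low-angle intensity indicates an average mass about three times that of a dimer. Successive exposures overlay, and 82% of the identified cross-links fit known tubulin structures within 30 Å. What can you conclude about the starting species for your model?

Tubulin at 9 mg/mL is about 90 µM in dimers, and 1% formaldehyde is about 330 mM. Both measurements were made after fixation, so the question is whether the threefold mass existed before the fixative went in.

Radiation damage is an unlikely explanation because successive exposures overlay. Matched subtraction makes a buffer error of that size improbable, and ultracentrifugation should have removed large existing aggregates. None of these addresses material joined together during fixation.

At a far lower protein concentration, formaldehyde would mostly react within dimers. Here their centres average only about 26 nm apart, roughly three dimer lengths, and they collide constantly. A very brief fixation might approximate a snapshot, but fifteen minutes allows transient contacts to accumulate as permanent links. Cold slows that chemistry without stopping it. Yet high concentration also favours real association, and cold tubulin with magnesium can form curved oligomers. Either route could give this average, as could a few large particles among many dimers.

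The 82% agreement sounds reassuring, but links within a monomer or dimer would fit known structures in either case. Even links across a true polymer interface could record brief encounters that were trapped. The remaining 18% cannot prove an artefact, since flexibility and ambiguous assignments also produce violations. The cross-links support a broadly preserved fold without establishing the original particle size.

I conclude that the fixed sample contains larger species, but that the starting species remains undetermined, so I would not build a three-dimer unit into the model. I would make the choice from one further experiment, a scattering dilution series on unfixed tubulin in the same buffer at 4 °C, from 9 down to about 0.5 mg/mL. Dimer mass throughout would justify free dimers, while excess mass at the working concentration would require oligomers in the initial state. I am confident that the present data cannot separate these cases, and I regard fixation-driven growth as a substantial risk that has not yet been demonstrated.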